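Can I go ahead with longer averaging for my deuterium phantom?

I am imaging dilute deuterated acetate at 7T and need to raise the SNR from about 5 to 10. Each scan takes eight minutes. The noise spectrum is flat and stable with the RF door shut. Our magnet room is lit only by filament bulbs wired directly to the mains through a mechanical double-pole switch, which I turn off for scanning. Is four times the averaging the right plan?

Yes, plan on 32 minutes. For stable, uncorrelated noise, SNR grows with the square root of the number of averages, so the required time is 8 × (10/5)² minutes.

Before spending extra time on deuterium, it is often worth considering whether the lighting is still powered. Electronic controls can leave drivers or supplies energised while the lamps are dark. These can add noise near 46 MHz with the lights either on or off, and in such rooms you need a recording with the lighting breaker off to reveal it.

Your bulbs, however, have no drivers or power supplies, and your switch physically disconnects both conductors. No lighting electronics remain running when you turn it off, so a trip to the breaker would have nothing further to shut down.

Keep using the switch as you do now. Leave the gain, bandwidth, repetition time and voxel size unchanged, and quadruple the averages. Take the noise prescan under the same conditions, and watch for frequency drift, which can broaden the peak over a longer acquisition.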